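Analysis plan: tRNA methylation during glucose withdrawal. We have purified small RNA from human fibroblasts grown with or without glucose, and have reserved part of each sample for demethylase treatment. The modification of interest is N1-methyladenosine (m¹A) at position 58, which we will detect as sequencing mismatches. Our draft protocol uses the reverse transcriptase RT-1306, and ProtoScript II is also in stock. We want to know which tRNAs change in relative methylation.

We will use RT-1306 as drafted. Its reputation can mislead when it is carried over to another modification, such as m³C, where ProtoScript II reads through and misincorporates well. Our target is m¹A, the modification RT-1306 was evolved to read, so the usual reason for choosing it applies directly.

At position 58, we will divide non-A calls by coverage and confirm that demethylase treatment lowers this fraction. We will then compare fed and starved cultures across replicates, reporting differences as relative changes in methylation.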